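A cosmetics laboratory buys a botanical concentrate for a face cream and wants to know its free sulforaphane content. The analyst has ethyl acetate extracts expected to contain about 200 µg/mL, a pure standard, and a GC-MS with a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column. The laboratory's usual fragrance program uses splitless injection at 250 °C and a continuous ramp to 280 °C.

**1. What oven program should she use, and why?**

She should elute sulforaphane at 150 °C. Heat converts it to 3-butenyl isothiocyanate (3-BITC), and it spends minutes in the column, so a continuous ramp can destroy it even if she cools the inlet.

With helium at 1.5 mL/min, she holds 60 °C for 1 minute, climbs at 10 °C/min to 150 °C and stays there for 14 minutes, or longer if sulforaphane has not completely eluted. She then climbs at 20 °C/min to 280 °C and holds for 10 minutes.

**2. How should she set the other heated zones and check for loss?**

The inlet should be at 225 °C with a 20:1 split, which keeps degradation below about 1%. Splitless injection at 250 °C can cost more than half, while a much cooler inlet gains little and may collect deposits. The transfer line can stay at 250–290 °C.

She injects pure standard in full scan and follows m/z 113 from start to finish. A sharp, early 3-BITC peak indicates inlet breakdown and calls for more split or a cooler inlet. A broad hump or raised baseline just before sulforaphane, with the 3-BITC spectrum, indicates column breakdown and calls for cooler elution.

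Only when the hump is gone should she calculate percent degradation from peak areas as 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)], aiming below 1%. Until then, the sharp peak understates the loss.

**3. How does she obtain a concentration, and what are its limits?**

She calibrates across the sample range with an internal standard such as 2,6-dimethylphenyl isothiocyanate. Below roughly 25 µg/mL, she needs LC-MS/MS. Protein-bound sulforaphane and unhydrolyzed glucoraphanin go unmeasured, so a low value alone does not disprove the supplier's claim.

These settings are not fully validated, and the evidence for column loss is qualitative. Before adopting a faster program, she should compare its hump and its response relative to the internal standard with those of the 150 °C hold.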